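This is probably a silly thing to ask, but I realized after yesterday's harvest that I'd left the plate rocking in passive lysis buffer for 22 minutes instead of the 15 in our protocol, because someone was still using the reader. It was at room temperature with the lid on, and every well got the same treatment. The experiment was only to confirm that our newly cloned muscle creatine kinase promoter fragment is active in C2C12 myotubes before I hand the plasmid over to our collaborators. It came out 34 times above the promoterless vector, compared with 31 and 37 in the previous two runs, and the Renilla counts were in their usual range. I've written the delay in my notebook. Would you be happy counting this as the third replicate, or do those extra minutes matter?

Yes, I'd happily count it as the third replicate. The 15 minutes is there to ensure complete lysis, and both luciferases are stable in passive lysis buffer at room temperature for much longer than an extra seven minutes. Every well had the same treatment, your Renilla was normal, and 34 sits right between your other two results.

Report it as 34 ± 3-fold over promoterless vector (mean ± SD, three experiments). Your notebook entry covers the delay, so go ahead and send the plasmid. Include the map and your transfection and differentiation timings, since this promoter is much weaker in undifferentiated myoblasts.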